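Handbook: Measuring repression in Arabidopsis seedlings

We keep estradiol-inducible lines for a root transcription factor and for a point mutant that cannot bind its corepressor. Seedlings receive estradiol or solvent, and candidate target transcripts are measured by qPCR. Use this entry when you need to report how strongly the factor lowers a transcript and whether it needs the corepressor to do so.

A wild-type-to-mutant ratio contains the effects of both proteins. Binding mutants can remain active: in Merkel cell carcinoma, TEAD-binding-defective YAP1 can raise the T antigen expression that normal YAP1 lowers. Our mutant therefore needs checking.

1. Include inducible GFP in the same vector, to capture the effects of induction itself.
2. Calculate log2(estradiol/solvent) for each line, because starting levels differ.
3. Subtract GFP's value from each construct's value, because using a mutant that raises expression as the baseline exaggerates repression.
4. Report both differences with two-sided tests, since either could rise or fall.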